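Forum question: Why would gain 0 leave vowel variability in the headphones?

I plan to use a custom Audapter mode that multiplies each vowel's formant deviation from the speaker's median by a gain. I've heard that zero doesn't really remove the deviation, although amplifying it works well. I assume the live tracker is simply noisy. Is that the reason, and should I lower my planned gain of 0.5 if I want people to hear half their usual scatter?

Best answer: The detail that matters is that you are shrinking deviations. In this mode, gain 2.5 is accurate on average, but gain 0 leaves about half the deviation measured at mid-vowel. Live tracking and filtering errors are the leading suspect, though offline measurement may contribute some of the remainder. Pilot gain 0, recording microphone and headphones. For each speaker, divide mean heard distance from the median by mean produced distance, using F1 and F2 in cents. If that ratio averages about a half, try a gain near 0 and confirm the ratio there.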